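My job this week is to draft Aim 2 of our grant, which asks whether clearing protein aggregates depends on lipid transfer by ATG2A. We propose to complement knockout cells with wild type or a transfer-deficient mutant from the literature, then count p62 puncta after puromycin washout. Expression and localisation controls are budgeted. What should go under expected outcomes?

Persistent puncta wouldn't single out transfer. Going by bench experience with purified protein, I should expect this mutant to be a weak membrane tether as well, and neither budgeted control measures that. I'll add a comparison of purified mutant and wild type near 250 nM, reading liposome tethering at 405 nm and transfer by NBD dequenching in the same wells. The outcomes paragraph will claim support for a transfer requirement if tethering is intact and transfer is lost. Should tethering prove low or unmeasurable, it will commit us to naming defective tethering as an alternative explanation.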